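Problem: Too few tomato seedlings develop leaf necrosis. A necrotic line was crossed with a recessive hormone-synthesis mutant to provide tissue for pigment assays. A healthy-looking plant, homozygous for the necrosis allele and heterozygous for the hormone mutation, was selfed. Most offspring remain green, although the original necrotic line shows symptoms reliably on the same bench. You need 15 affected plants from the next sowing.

Likely cause: One mutant copy may be enough to prevent necrosis. An allele that is recessive for one trait can be dominant for another, as with sid2 suppressing Arabidopsis atips1 lesions. That evidence covers one allele combination, so test it in your tomatoes. The healthy parent is a clue, and reliable controls make escapes less likely.

Remedy:

1. Grow confirmed heterozygotes in the necrotic background beside the original line, matching age, light and day length. If they stay green, suspect dominant suppression.

2. Test family counts against both 3:1 and 1:3, and genotype both classes. Under dominant suppression, necrotic plants have two functional copies.

3. Calculate the necrotic fraction as p = a/4 + b/2 + c/4, using the necrosis frequencies with zero, one and two suppressor alleles. Complete dominance gives 0.25, a third of the usual expectation.

4. Choose N plants so that Np − 2√(Np(1−p)) is at least 15. At p = 0.25, raise about 95, sowing extra for germination losses.

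5. Genotype green plants before saving them as double mutants, since two thirds may be heterozygous.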